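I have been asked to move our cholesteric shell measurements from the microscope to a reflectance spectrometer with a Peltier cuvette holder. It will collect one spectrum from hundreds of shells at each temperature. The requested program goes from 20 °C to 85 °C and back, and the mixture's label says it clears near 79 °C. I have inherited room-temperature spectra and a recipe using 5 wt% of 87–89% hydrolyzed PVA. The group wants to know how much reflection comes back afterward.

I should make these shells with PVA that is at least 98% hydrolyzed, in both the core and the bath. With the inherited grade, they could reach 85 °C whole and then burst within seconds of turning cholesteric again. The spectrometer would show lost reflection, and I might blame texture when the shells were actually gone. A longer chain of the same grade would not save them.

I will start by measuring the clearing onset, Tc, and confirming that the group needs to pass it. If so, I will dissolve 99+% PVA (85–124 kg/mol) at 90–95 °C to make 5 wt%. That should also keep anchoring tangential right up to clearing, so I should not expect a signal from an anchoring switch. My fallback is 98% (13–23 kg/mol), which allows a few focal conics on the thin side.

Next I need a rehearsal where I can see the shells. I will run an aliquot through the entire program on the microscope, approaching Tc at about 0.3 K/min, with the camera rolling before cooling begins. I will count whole shells on either side of each cycle. Even brightening between crossed polarizers would reassure me, while isolated bright islands would worry me. If the fallback grade fails, I will go higher in hydrolysis before touching the ramp. I cannot skip this, since the evidence is qualitative, comes from one family of short-pitch mixtures, and leaves repeated cycling unproven.

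I must also warn the group that survivors will return with randomly oriented helices and recover very slowly. If they really want uniform color, we should produce and anneal the shells without ever clearing them. If they want switchable focal conics, I would stay below Tc with 1 wt% Pluronic F-127. Its switching onset, Tt, lies roughly 14 K below clearing, so (Tt − Tc)/Tc is about −0.04, using kelvin.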